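Dear student,

Extra ferrous iron is added to oxygenase assays to keep the enzyme working. If the product has an oxygen–oxygen bond within a ring, however, the supplement can replace it with an isomer, probably by breaking that bond. The enzyme then gets credit for the wrong molecule.

PCR is meant to copy what is present. But when it copies long and short splice variants together, their strands can pair into looped hybrids, whose extra gel bands resemble new variants. The mechanisms differ, yet in both cases the procedure makes something that is attributed to the biology. Now consider your plan.

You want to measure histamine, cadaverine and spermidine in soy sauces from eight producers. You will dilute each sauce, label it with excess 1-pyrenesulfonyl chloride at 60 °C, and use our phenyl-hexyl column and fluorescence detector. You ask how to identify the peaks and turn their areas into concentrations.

Your detector, too, sees only what a reaction delivers, and reactions can multiply forms. Labelling corresponds to the iron treatment or the PCR, and histamine's derivatives to the misleading isomer or bands. I suspect you could dismiss some histamine as other sauce ingredients, or count it as cadaverine. The enzymologist can omit the iron, whereas you need the label and must account for its products.

On C18, fully labelled histamine can give three widely spaced peaks of identical, doubly labelled mass, each showing excimer emission from paired pyrenes. Linear polyamines give one apiece. Your column may behave differently, so inject each labelled amine separately, with a reagent blank, exciting at 350 nm and reading near 486 nm. Find every peak that rises with histamine concentration. One closely follows cadaverine on C18, so check that pair especially and require a resolution of at least 1.5. Add the confirmed histamine areas together in every standard and sauce.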